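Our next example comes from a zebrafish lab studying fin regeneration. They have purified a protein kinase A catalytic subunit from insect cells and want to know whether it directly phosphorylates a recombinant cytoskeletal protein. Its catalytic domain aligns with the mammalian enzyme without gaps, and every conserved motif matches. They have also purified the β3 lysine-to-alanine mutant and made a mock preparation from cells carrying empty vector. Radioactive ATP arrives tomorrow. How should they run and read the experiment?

A hasty reading would credit any labelled band to the added kinase, although an insect enzyme carried through purification could produce it too. That is why they need an inactive control, and we should briefly ask whether theirs is suitable.

The lysine substitution becomes doubtful in divergent kinases, particularly DYRKs with unusual motifs or large inserts in the core. There it can leave substantial activity, and you would compare several mutants before trusting one. This enzyme, however, has all the standard motifs and no inserts. Near-background activity is the reasonable expectation, so they should use the mutant they have.

First, run both preparations on a stained gel, check that the proteins are intact, and match their amounts. A control lane means little if it contains less protein.

Second, run a short time course with wild type, substrate, magnesium and labelled ATP. Choose a time at which incorporation is still rising linearly.

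Third, set up wild-type, mutant and mock reactions together under those conditions. Add substrate alone, to reveal any kinase contaminating it, and enzyme alone, so that a labelled kinase band cannot be mistaken for the substrate.

Fourth, stop the reactions, separate the proteins and take a single unsaturated exposure. Stain the gel to confirm equal substrate loading.

Fifth, quantify the substrate band, subtract the mock value from both enzyme values, and express the mutant as a percentage of wild type. Repeat with independent preparations.

Finally, interpret the result in the ordinary way. If wild type labels the protein while mutant and mock sit near background, they have good evidence for direct phosphorylation in vitro. Whether it happens in a regenerating fin is a separate experiment, and that is where their next effort belongs.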